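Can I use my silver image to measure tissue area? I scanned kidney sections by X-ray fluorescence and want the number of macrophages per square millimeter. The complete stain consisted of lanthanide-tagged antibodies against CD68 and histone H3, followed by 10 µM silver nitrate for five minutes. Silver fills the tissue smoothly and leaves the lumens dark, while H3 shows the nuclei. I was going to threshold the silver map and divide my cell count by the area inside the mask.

Yes, that is a reasonable way to do it. Silver nitrate is a concern when it follows an iridium DNA intercalator, because the two can form flakes that contaminate both the outline and the nuclear image. Your nuclei are labeled with a histone antibody and the sections received no iridium, so that problem does not apply. Threshold the silver map, check the mask against the tissue edges, and multiply its pixel count by the pixel area in square millimeters. Divide your macrophage count by that area, treating lumens consistently across sections.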